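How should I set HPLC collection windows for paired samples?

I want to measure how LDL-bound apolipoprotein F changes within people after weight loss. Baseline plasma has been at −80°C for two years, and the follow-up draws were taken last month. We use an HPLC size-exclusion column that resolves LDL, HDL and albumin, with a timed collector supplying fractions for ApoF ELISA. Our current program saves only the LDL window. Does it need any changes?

Best answer: Collect continuously from ahead of LDL until albumin has passed, and count the ApoF near 96 kDa together with the ApoF on LDL. Prolonged freezing at −80°C releases the protein from LDL into that smaller form. This happens in the storage tube, so it affects HPLC as much as any other sizing column. Your present program could send much of the baseline signal to waste while retaining the follow-up signal, creating an apparent rise after weight loss.

Calibrate with size standards and keep fractions narrow enough to distinguish ApoF at LDL, 470 kDa and 96 kDa. Assay them all, draw boundaries at the dips, and add up concentration times volume within each peak. Then calculate (LDL amount + 96 kDa amount) / plasma volume injected. The 470 kDa material belongs with HDL and appears to stay put, so keep it out.

Support for this correction comes from one laboratory. Check that your recent draws lack the late peak, and label baseline values as reconstructed. Because storage time differs between visits and exact individual recovery is unproven, treat small changes cautiously.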